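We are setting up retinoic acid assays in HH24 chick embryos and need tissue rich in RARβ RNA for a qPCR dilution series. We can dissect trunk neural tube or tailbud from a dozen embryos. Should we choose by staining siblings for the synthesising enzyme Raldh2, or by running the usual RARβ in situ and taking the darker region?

Rejecting a tissue because one downstream marker is pale can be risky, since a marker may need more than the activity it represents. In BioID, which tags proteins near an enzyme, a true neighbour can stay faint because it takes the tag poorly. Likewise, the late tailbud signals actively while showing little RARβ. Anyone mapping that activity should use Crabp2 and confirm that blocking signalling reduces it there.

Your tailbuds may well show this mismatch, but it causes an error only when pale staining is read as absent signalling. You want the RARβ transcript itself, and tissue with little of it is a poor source however active the pathway is. Raldh2 would only tell you where retinoic acid can be made. Run the RARβ in situ and collect the darker region, which should be trunk neural tube.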